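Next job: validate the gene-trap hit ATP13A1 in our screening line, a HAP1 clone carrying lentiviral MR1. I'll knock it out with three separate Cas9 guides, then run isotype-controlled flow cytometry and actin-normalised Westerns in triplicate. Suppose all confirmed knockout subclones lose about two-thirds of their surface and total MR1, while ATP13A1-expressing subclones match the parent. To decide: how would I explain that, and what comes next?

Start with what your two readouts detect. Flow measures accessible antibody epitope on intact cells, so a lower signal could reflect altered folding or retention inside the cell, even with MR1 abundance unchanged. A denaturing Western is largely indifferent to folding and location. If MR1 were merely hidden or retained, you would see less surface staining with a normal total. A matching fall in both points to less protein, and an actin artefact couldn't explain the flow result.

Both assays also depend on the output of the lentiviral transgene, so silencing in a subclone, or an off-target cut, could mimic the phenotype. But if ATP13A1 were irrelevant, low MR1 would turn up among subclones regardless of their knockout status, or follow one guide. You start from a clone with shared integration sites, all three guides agree, and the ATP13A1-expressing subclones remain normal. Chance silencing or off-target editing is very unlikely to give that pattern. A real effect of ATP13A1 loss on transgene RNA remains possible, but that is a question about mechanism.

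I would call the hit validated: ATP13A1 is needed to maintain normal MR1 abundance in this line, and the smaller total pool is enough to explain the surface loss. ATP13A1 is an endoplasmic reticulum P5A ATPase that removes mistargeted transmembrane segments and helps some proteins achieve the correct topology. The likeliest explanation is therefore that newly made MR1 is inserted or matured less efficiently and then degraded, although your data wouldn't show that it acts directly on MR1.

Next, re-express wild-type and ATPase-dead ATP13A1, expecting only the wild type to rescue. Measure MR1 mRNA, then use pulse-chase labelling with and without proteasome inhibition to separate poor production from rapid loss. Stain for HLA class I and an unrelated surface protein to judge selectivity. Finally, test endogenous MR1 and MAIT cell activation in another cell type.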